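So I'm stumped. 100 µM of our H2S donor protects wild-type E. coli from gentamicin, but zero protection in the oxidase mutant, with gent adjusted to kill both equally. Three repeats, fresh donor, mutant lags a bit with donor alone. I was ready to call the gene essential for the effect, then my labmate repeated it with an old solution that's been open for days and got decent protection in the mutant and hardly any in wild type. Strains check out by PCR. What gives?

My best bet is that the mutant responds at a lower sulfide dose, so don't call the gene essential yet. An open solution loses H2S, leaving perhaps enough to protect a hypersensitive mutant but too little for wild type. Fresh 100 µM would then suit wild type and overshoot in the mutant, consistent with its lag. This fits especially well if you deleted cytochrome bd, since the remaining bo3 oxidase is sulfide sensitive and slowing respiration reduces gentamicin uptake.

Aged solutions also accumulate polysulfides and thiosulfate, which could act differently. Or your labmate's single run differed in cell density, gentamicin dose or tube labelling.

- Test fresh donor on both strains at 0, 3, 10, 30, 100 and 300 µM, with the old solution alongside. Count CFU, include donor-only controls, and keep headspace and timing identical.
- Measure sulfide in both solutions that day by methylene blue assay, and save some old stock frozen and tightly capped.
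- If dilute fresh donor reproduces the reversal, the mutation shifts the effective window. Confirm by complementation.
- If only old solution works, test polysulfide, thiosulfate and fully spent donor separately.
- If the reversal doesn't repeat, compare protocols side by side.

Include one shared gentamicin concentration too, because your matched killing uses different doses and could itself affect how much protection you see.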